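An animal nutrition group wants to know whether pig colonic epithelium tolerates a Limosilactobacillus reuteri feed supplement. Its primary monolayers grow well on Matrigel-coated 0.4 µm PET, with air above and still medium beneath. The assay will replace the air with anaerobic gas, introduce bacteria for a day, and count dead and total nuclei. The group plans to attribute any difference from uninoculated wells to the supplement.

Start with what the microscope counts. Of N original cells, suppose L detach and D die in place. Ignoring division, staining reports D/(N − L), whereas actual loss is (D + L)/N. Extensive detachment can therefore look harmless. At similar cell density, a better estimate is:

Surviving fraction ≈ whole-membrane covered fraction × live fraction of attached cells.

Next, separate the causes:

Loss = anaerobic support damage + bacterial effect + their interaction.

Subtracting sterile controls removes only the first term. On standard PET, the interaction can be large enough for probiotics to strip most of a human monolayer. Healthy aerobic cultures reveal nothing about it. Hence the support itself must change.

Opening the pores to 8 µm prevents confluence, so cells also need a continuous surface. A thin collagen film provides one, possibly also softening the support and spreading nutrients. This leads to the procedure.

1. Anchor the film by pretreating 8 µm PET (100,000 pores/cm²) with plasma (5 minutes), 5% aqueous 3-aminopropyltriethoxysilane (one hour), a wash, and 1% glutaraldehyde (30 minutes). Air-dry it.
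2. Mix rat-tail collagen I at 1 mg/mL in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH equal to its acetic acid.
3. Set 200 µL on the silicone-backed membrane in a 12 mm diameter mold (37 °C, 30 minutes). Unmold, dry (40 °C, at least 5 hours), and water-rinse three times.
4. Mount on oxygen-impermeable inserts with medical double-sided tape, disinfect in 70% ethanol, dry, and rinse in PBS. Apply 500 µL of 1% Matrigel (37 °C, at least 30 minutes).
5. Grow six days submerged, then four in air. Whenever cells are gas-exposed, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium (20 ng/mL Wnt-3a).
6. Plug anaerobically, incubate normally, verify apical oxygen under 1% by about 18 hours, and inoculate.

Transfer to pigs is unproven. Test each animal's cells on both supports through the entire exposure, with and without bacteria.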